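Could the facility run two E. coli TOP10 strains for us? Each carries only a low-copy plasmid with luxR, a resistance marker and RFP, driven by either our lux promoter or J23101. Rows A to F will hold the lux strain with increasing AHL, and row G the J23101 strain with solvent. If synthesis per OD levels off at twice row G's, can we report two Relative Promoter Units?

You're dividing by a strain equipped to sense your inducer, and a standard that drops under treatment makes everything else look stronger. LuxR together with AHL can indeed repress J23101, which inflates the result when the reference is dosed like the sample.

That requires both in the same culture, though. Row G receives solvent, and your cells have no AHL synthase, so its LuxR stays unactivated.

Yes, that plateau would be two units under your conditions. We'll run the plate as drawn, average background-subtracted (dF/dt)/OD over exponential growth, and divide every dose by row G.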